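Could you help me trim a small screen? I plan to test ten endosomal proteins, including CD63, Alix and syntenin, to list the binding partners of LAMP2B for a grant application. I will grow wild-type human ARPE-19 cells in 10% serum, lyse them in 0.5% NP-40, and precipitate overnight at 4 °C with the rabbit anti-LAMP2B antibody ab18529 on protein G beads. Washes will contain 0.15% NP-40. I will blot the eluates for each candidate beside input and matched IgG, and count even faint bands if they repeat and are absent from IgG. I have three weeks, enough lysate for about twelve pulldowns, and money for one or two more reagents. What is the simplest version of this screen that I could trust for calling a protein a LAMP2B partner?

We can save most by blotting each eluate for several candidates, since ten proteins don't need ten pulldowns. The harder issue is what a faint, repeatable band would mean.

Could it be sticking to beads or rabbit immunoglobulin? Matched IgG covers that. Could the washes let membranes reassemble? At 0.15%, NP-40 remains well above its critical micelle concentration, so that is unlikely. Serum proteins should largely go when we rinse the cells. Shared detergent-resistant fragments and overnight association in the lysate remain possible, so we can claim co-precipitation but not direct binding.

What else might the antibody itself capture? IgG cannot tell us, because it lacks the same binding sites. LAMP2B is distinguished by its short C-terminal region, which resembles those of the other LAMP2 isoforms, and an antibody may also recognise unrelated proteins. We don't know that ab18529 does so here, but any such target could bring down endosomal partners in every replicate while leaving IgG clean. Peptide blocking wouldn't settle it, because the peptide could block cross-reactions too.

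We therefore need the same antibody in cells lacking its intended target. Making a knockout clone would overrun three weeks, so we should buy siRNA against the LAMP2B-specific part of the transcript and a non-targeting control. Depleting all LAMP2 would leave the isoform question open. This requires fresh cultures, which we should start now, allowing four to five days for the protein to fall.

Let's run three independent preparations, each with ab18529 on control lysate, ab18529 on depleted lysate, and IgG on control lysate. That is 3 × 3 = 9 pulldowns, leaving three for a pilot. We should confirm that precipitated LAMP2B drops strongly and that each candidate's input stays steady. We then list only proteins that are absent from IgG and fall with LAMP2B in all three repeats.

I expect some faint bands to fail that test, and I am fairly confident that the survivors would be defensible as LAMP2B-associated proteins. A missing band would remain inconclusive, particularly for cytosolic Alix or syntenin, which an antibody bound to the tail could displace.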